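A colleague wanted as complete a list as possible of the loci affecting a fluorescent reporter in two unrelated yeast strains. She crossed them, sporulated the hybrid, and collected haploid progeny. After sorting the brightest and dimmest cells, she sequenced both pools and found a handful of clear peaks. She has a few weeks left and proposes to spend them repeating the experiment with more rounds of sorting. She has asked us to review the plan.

Those weeks would be better spent on two more meioses. Unrelated strains can carry many increasing and decreasing alleles side by side. After one meiosis, neighbors mostly travel together, and sorting acts on their net effect, which may be almost zero. Recombination exposes these loci and narrows their peaks, while extra sorting mostly strengthens signals already exposed.

A locus of effect a beside one of effect b shows a + b(1 − 2R). For close loci, the recombinant fraction R after n meioses is about r(n + 1)/2, where r is the single-meiosis fraction. Three meioses therefore roughly double the visible effect of an equal and opposite pair.

She should proceed as follows.

1. Sporulate the hybrid. Isolate spores, mate them randomly in bulk, and sporulate again. Do this intercross twice, keeping populations large and unselected so that alleles are not discarded with their neighbors.
2. Collect over a million haploids of one mating type.
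3. Sort about 100,000 cells from each 5% tail of size-corrected fluorescence.
4. Regrow for about 20 hours and re-sort each pool in its own direction, twice. If time runs short, sacrifice these sorts first.
5. Sequence both pools, plus controls taken before and after a sort that ignores fluorescence.
6. At each variant, compute G = 2Σ O ln(O/E) from observed and expected allele-by-pool counts. Give G the sign of the frequency difference, smooth with a tricube kernel over roughly 40 kb, and call maxima and minima.
7. Try absolute thresholds of 5 and 10, estimating the false discovery rate as control peaks divided by experimental peaks.
8. Compare overlap with an independent replicate against overlap with permuted peak positions.

Results vary between labs, support for cancellation is indirect, and three meioses may not be optimal. She should check the gain against identically sorted progeny from one meiosis.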